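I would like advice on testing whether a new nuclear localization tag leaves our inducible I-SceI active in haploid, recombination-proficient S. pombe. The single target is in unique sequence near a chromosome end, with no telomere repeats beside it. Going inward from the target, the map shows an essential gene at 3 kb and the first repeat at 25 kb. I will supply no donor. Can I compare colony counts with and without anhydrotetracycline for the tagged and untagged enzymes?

Yes, use colony counts. Survival fails as a readout when cells can afford to lose the DNA around the break. That happens beside gal1, where survivors shed about 20 kb inward and join a repeat to another copy. In your strain, an essential gene lies between the cut and the first inward repeat. Reaching that repeat would delete the gene, whether the chromosome then gained a new end or kept its own. There are also no telomere repeats at the cut to seed an end, so survival should report cutting.

1. Prepare four strains: tagged enzyme with the target, untagged enzyme with the target, the target without enzyme, and tagged enzyme without the target. The untagged enzyme shows what full activity looks like, and the last two reveal harm from the inducer or the protein itself.
2. Grow at least three independent cultures of each to log phase without inducer, so that you do not enrich for cells that have already lost the site.
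3. Count and dilute the cells, and spread equal numbers on plates with and without 9 μM anhydrotetracycline. Use two dilutions so that both conditions give countable plates.
4. Incubate all plates together until colony numbers stop rising. For each culture, divide the induced count by the uninduced count, correcting for dilution.
5. Compare the ratios. The two controls should stay near one, and the untagged enzyme should give a sharp fall. Expect some colonies, since cells can escape by other repair.
6. If you later want to rank the two enzymes finely, calibrate survival against early cutting by qPCR across the site, normalized to an uncut locus, as you would at any site.

Keep your present strain, and call the tagged enzyme active if it sharply reduces plating only when the target is present.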